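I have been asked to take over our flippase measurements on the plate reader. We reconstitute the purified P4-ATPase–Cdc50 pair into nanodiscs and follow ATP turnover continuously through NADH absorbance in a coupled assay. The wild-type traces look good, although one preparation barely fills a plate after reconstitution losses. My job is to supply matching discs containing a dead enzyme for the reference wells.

An inactivating mutation can also change how much protein cells make. Replacing the phosphorylated aspartate can deplete both subunits, as D560N does for Drs2p–Cdc50p, and I have none to spare. Flat traces might then merely reflect less complex and less accompanying contaminant.

I will instead change the actuator domain's dephosphorylation glutamate to glutamine, since the Drs2p equivalent, E342Q, is inactive yet purifies normally. That precedent covers just one complex. Before making discs, I will therefore blot both subunits in pilot eluates from equal volumes of mutant and wild-type culture.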